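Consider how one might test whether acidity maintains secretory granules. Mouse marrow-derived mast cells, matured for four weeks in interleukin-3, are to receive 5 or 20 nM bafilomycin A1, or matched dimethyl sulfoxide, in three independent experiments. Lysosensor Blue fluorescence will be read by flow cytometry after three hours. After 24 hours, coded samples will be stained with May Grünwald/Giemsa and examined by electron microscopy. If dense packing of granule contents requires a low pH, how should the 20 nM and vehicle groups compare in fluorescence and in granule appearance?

Your fluorescence signal begins with protons pumped into granules by the V-ATPase. Bafilomycin at 20 nM should inhibit that pump well, and three hours allows much of the gradient to leak away. Lysosensor Blue accumulates and brightens when protonated, so less will be retained and what remains will be dimmer. Lysosomes contribute too, making this a reading of acidic compartments collectively, but they will shift in the same direction. Autofluorescence will leave a floor.

The granule contents then have the rest of the day to respond. If acidity keeps proteases and amines packed with serglycin proteoglycan, the matrix should loosen and take up water. Some histamine may escape and some protein may be secreted or degraded, while much of the bulky proteoglycan stays behind, spread through a larger volume. Both staining and electron microscopy should register that loss of density.

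Could you instead be looking at dying cells? Prolonged bafilomycin can kill, but death would have to be widespread to explain a change across the population. That is unlikely at three hours, and I would expect most cells to survive 24 hours at this dose. Your micrographs also let you distinguish altered granules in intact cells from cells with condensed chromatin or ruptured membranes.

Expect the 20 nM group to have clearly lower Lysosensor fluorescence than vehicle, followed by swollen, paler, vacuole-like granules with May Grünwald/Giemsa and looser, more electron-lucent contents with fewer dense cores. Vehicle cells should remain brighter and retain more compact, darkly stained granules.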